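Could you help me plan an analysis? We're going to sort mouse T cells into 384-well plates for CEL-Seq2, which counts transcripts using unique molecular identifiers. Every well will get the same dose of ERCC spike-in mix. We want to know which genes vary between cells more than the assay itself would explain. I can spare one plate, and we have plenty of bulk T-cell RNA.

Most people would fit a noise curve to the ERCCs. However, in some droplet controls made from uniform RNA, ERCCs fluctuate more than endogenous genes, which are almost Poisson (variance equal to mean) once totals are considered. Labs differ on this, and plates need their own test. If yours share the pattern, that curve would dismiss real T-cell variation as error.

1. Fill the spare plate with identical, cell-sized aliquots of bulk RNA plus ERCCs, and process it normally.
2. Add up the mouse counts in each of the n wells to get N_i. This is essential, as differences in well yield inflate variance.
3. Using each gene's or ERCC's counts k_i, compute M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1).
4. Overlay both sets on a plot of V/M versus mean count μ.

Where the genes stand clearly above 1, fit V/M = 1 + φμ to them alone, φ being their additional noise. Where both sets hover at 1, keep both and use V = M. Where only ERCCs are elevated, set them aside and use V = M.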